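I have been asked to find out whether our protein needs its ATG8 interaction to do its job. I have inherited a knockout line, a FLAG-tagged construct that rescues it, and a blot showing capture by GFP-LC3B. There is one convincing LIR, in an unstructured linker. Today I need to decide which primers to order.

I need two mutants. One gets alanines at core positions 0 and +3, and the other loses roughly −1 through +8, including the C-terminal flank. The substitutions alone might remove LC3B binding while other paralogs keep the protein working, and I would wrongly dismiss the interaction.

I will compare both with wild type in pull-downs with LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Only strong loss of every existing interaction earns the label "binding-deficient." Both then go into rescue. The deletion has little precedent, so my blots must decide between them.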